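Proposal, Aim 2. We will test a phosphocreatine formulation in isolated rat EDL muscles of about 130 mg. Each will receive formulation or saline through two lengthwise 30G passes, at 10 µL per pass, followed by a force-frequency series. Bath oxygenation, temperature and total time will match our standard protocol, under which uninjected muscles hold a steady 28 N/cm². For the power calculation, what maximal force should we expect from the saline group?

Review. The obvious concern is an oxygen-starved core, but your uninjected muscles hold their force under the same conditions for the same time.

I am more concerned that a reference value from intact specimens may be applied to specimens that have had an instrument driven through them. One instinctively discounts it by the area of the hole. In a structure made of long units, however, the loss can be much greater, probably because one local wound takes a whole unit out of service.

EDL fibers lie at a slight angle and span less than half the muscle, so a lengthwise track meets one after another. Allowing only a few percent would overestimate your control force, and an ordinary result might then look like poor dissection or a harmful solution.

Please budget for about 20 N/cm², or 0.7 times your usual value. Two lengthwise 30G passes acutely remove around 30% of maximal specific force by themselves, and your 20 µL of saline should add no measurable cost. Even tolerated solutions can leave only 0.60–0.65 of uninjected force.

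Because these figures have a narrow evidence base, add a pilot with untreated, needle-only and saline groups on matched schedules. Compare them at 100–200 Hz, as the lower end of your series may look normal. Untreated muscles should reach 28 N/cm², with the other two groups close together below them. If saline falls well under needle-only, examine the solution and its volume. Otherwise, use the measured saline value in the power calculation.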